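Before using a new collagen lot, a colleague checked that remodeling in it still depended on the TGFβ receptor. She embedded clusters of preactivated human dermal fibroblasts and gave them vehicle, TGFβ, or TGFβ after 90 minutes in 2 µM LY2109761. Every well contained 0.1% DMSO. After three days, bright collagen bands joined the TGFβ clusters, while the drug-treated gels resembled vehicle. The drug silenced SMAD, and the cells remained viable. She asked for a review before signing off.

Bright bands form when fibroblasts pull collagen into dense, aligned tracts, which reflect more light. Even preactivated cells generally need continued TGFβ to build strong tracts between clusters, so blocking the receptor should leave the gap looking much like the vehicle control.

A single inhibitor dose can mislead when it is high and remodeling persists. Above roughly 10 µM, LY2109761 can lose its suppressive effect, and around 20 µM it can drive remodeling through MEK–ERK while SMAD and viability checks both pass. That situation calls for a titration and inhibitor-only wells.

She used 2 µM, which is in the suppressive range for these cells, and her gels stayed at baseline. There is no residual activity to explain, so she can finish in the usual way.

1. Confirm that cluster spacing and microscope settings were comparable across conditions, and that the bright bands did not saturate the detector.

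2. Place a fixed, cell-free region in each gap and average its reflection intensity through the stack.

3. Average the gaps within each gel, so that neighboring cluster pairs are not counted as independent replicates.

4. Check that the TGFβ signal, T, exceeds the vehicle signal, C, by clearly more than the variation between gels.

5. Calculate inhibition as (T − D)/(T − C), where D is the signal with TGFβ plus drug. A value near one means that the induced remodeling was almost entirely blocked.

6. Record the value for each independent experiment alongside the SMAD and viability results, the dose and the collagen lot.

Her reading is sound, and the result supports receptor dependence of TGFβ-induced remodeling in the new collagen. She does not need a dose series or MEK inhibitor experiments to sign off. The dose would need revisiting if she changed the cells, the compound or the feeding schedule.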